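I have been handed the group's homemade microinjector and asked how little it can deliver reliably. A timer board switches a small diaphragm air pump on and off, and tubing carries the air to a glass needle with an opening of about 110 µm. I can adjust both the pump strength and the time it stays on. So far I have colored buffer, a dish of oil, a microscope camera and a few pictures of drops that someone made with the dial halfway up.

My first thought is to turn the pump down, but I need to consider what happens during a shot. The motor starts from rest and has to pressurize the tubing. Nothing leaves until the pressure passes 2γ/R, with γ the interfacial tension and R the meniscus radius. A weak drive probably creeps across that threshold, firing unreliably until the pulse is long enough to make a big drop. Turning it down could roughly double my minimum. I should therefore use full pressure and very short pulses.

I will begin at maximum pressure and 10 ms, with the board timing the motor's power. I will leave the needle bare. A steady Poiseuille calculation might suggest that I need a restrictor, but it assumes a pressure that such a brief pulse probably never reaches.

I will photograph about ten drops in oil beside a scale and convert each diameter using V = πd³/6. Then, leaving the pressure alone, I will take off 1–2 ms at a time and repeat, noting every miss. When shots fail or the spread jumps, I will return to the shortest pulse that behaved. I expect a few tens of nanoliters there.

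I also need the upper limit, so I will lengthen the pulse until delivery becomes unsteady, which could happen by about 25 ms. Within the stable range I will fit V = a + bt, where t is pulse duration, keeping the intercept because flow does not begin at switch-on.

I will lower the pressure only if I see jetting or someone wants larger doses with more forgiving timing. Finally, I will check my chosen setting on fresh drops, regarding a standard deviation near 15% as realistic.

These expectations rest on little evidence, and the spin-up explanation has not been tested directly, so my own drops must decide. Any new needle, fluid or pressure will need another calibration.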